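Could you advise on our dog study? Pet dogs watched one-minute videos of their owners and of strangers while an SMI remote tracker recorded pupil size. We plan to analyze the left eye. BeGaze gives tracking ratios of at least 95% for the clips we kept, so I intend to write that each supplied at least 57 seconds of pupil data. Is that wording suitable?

Check the samples before claiming that. SMI's ratio does not penalize anything labeled a blink, and those labels apparently have no length limit. A long dropout can pass as blinking, so a near-perfect clip could lack a third of its left-pupil data.

In the raw export, count left-eye samples with a positive diameter and no blink label. Divide by the sampling rate and report those seconds, then divide by 60 for coverage. Start by rejecting clips with poor coverage or any blink over five seconds, adjusting this human-derived limit to your dogs' blink durations.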